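In targeted SNP genotyping of fresh koala pellets, washing the pellet in lysis buffer and freezing only the wash consistently calls nearly as many loci as tissue does. Expect about a sixth of loci to go uncalled. Freezing the untreated pellet and shaving its surface later seems a safe way to preserve host DNA, but it leaves about two thirds uncalled, and air-drying first is little better.

Buffer alone is not enough: a pellet frozen in it unshaken loses about half the loci. Shake the pellet and remove it before freezing, and treat these as one step, because it isn't established which matters. Washing may release host cells from the surface into a fairly clean liquid. Part of the gain may instead come from not freezing the whole pellet.

This recipe works with the PowerFecal Pro kit.

1. Within two hours of defecation, put an intact pellet in a 5 mL tube containing 800 µL of the kit's CD1 lysis buffer.
2. Invert the tube 10 times, then remove the pellet.
3. Freeze the wash immediately at −20°C and extract within a month.
4. Take the liquid into the kit's first step, incubate for one hour at 65°C and vortex for seven minutes at maximum speed. Complete the extraction, elute in 100 µL and concentrate to 50 µL.

If washing is impractical, swab the fresh pellet and freeze the swab, or freeze the pellet in 800 µL of 95% ethanol. With ethanol, remove the thawed pellet, spin the liquid and extract the sediment. Either method leaves about a third of loci uncalled. Swabs occasionally fail badly, and ethanol results vary between animals.

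Judge samples by the fraction of loci uncalled. Total DNA is no substitute, since it includes microbial and dietary DNA. Check accuracy separately. Calls from washes usually match tissue almost perfectly, but a well-called sample can still disagree substantially, though the evidence for this is slight and the cause unknown.

The advantage holds for fresh koala pellets that have not touched soil, with one kit and a capture panel designed for the populations sampled. It isn't established for other species, aged pellets picked off the ground, or pellets frozen before washing.

For fresh koala pellets, wash before freezing. Where your conditions differ, first compare washing with your usual method on matched pellets, collected and stored as they really will be. Adopt the wash if it calls more loci and its genotypes agree with tissue or another pellet from the same animal.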